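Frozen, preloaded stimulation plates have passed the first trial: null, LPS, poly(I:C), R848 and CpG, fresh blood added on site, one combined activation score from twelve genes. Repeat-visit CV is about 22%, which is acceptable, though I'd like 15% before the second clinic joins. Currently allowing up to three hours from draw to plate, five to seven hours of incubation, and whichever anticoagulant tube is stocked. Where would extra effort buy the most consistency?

I'd fix the anticoagulant first, then incubation time. Going from 22% to 15% means removing just over half the variance, so you'll probably need several changes.

1. Supply one tube type, filled completely. EDTA and citrate chelate calcium, while heparin can interfere with nucleic acid agonists, so mixing tubes changes the biology. Lithium heparin is the practical choice if CpG and poly(I:C) respond well in it; otherwise use hirudin.
2. Stop incubation at six hours, within ten minutes, by adding lysis buffer or stabilizer. Inflammatory and interferon transcripts peak at different times, so a two-hour spread shifts the score.
3. Plate within an hour of the draw, ideally 30 minutes, holding blood at room temperature.
4. Book repeat visits at the same morning hour, and postpone for two weeks after infection or vaccination.
5. Use one plate lot, thaw identically, and run each person's visits in the same qPCR batch.

Before rewriting the protocol, check your existing data against tube type and recorded timings, separately for each stimulus. Then run duplicate plates from five or six donors and repeat a week later. If duplicates disagree, work on pipetting and extraction. If only visits disagree, the remainder is largely biological, and adjusting for monocyte counts or averaging two visits will help more.

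When the second clinic joins, have both teams plate split draws to expose any site offset.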